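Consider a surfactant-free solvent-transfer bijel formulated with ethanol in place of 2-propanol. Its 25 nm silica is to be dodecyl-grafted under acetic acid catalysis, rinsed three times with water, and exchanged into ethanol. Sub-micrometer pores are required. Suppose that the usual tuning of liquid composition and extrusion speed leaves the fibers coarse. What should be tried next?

Every adjustment so far comes after the particles have been prepared. A surface condition acquired upstream can survive both rinsing and a change of solvent, and will then accompany every downstream trial.

The candidate here is residual acidity, since three rinses leave about pH 3. In the 2-propanol system, this gives domains some ten times larger than pH 8 does, despite similar contact angles. The effect is unexplained and may not extend to ethanol, but overlooking it could condemn a workable solvent.

The next trial should therefore raise the pH before the particles leave water. Titrate freshly rinsed portions to pH 7 and 8 with 0.1 M NaOH, at both 13% and 17% coverage. Exchange each twice into ethanol and cast alongside unadjusted controls. If the effect applies, center-to-edge confocal measurements should reveal finer pores among the pH 7–8 samples.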